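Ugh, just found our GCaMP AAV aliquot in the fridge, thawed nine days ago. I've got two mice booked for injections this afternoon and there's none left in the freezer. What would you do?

I'd use it and keep both bookings. AAV generally holds its titre well for a few weeks at 4 °C, so nine days should cost you little or nothing.

1. Check that the tube stayed sealed, the liquid is clear and there's enough for both mice plus pipette loading.
2. Flick it gently, spin it briefly to collect condensation, and keep it on ice. Don't vortex it.
3. Inject your usual volume at your usual dilution, made fresh. Compensating for a presumed loss risks overexpression.
4. Note the storage time in the surgery records and check expression as usual at two to three weeks.

If it's cloudy or has dried down, borrow an aliquot or rebook. I'd also prefer a replacement if it was stored heavily diluted, because dilute virus loses proportionally more to the tube walls. Keep any leftovers dated in the fridge rather than refreezing them, and order more today.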